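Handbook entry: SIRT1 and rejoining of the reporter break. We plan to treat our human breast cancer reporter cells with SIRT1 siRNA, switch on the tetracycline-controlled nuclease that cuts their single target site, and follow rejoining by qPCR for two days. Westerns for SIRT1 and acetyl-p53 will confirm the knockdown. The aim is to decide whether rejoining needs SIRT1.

1. Transfect 25 nM targeting or non-target siRNA on three consecutive days, then induce for 4 hours with 1 µg/ml tetracycline on day four. These are starting values.
2. Collect uninduced cells and cells 0, 4, 16, 24 and 48 hours after washout, because one early sample would mistake late arrival for absence.
3. Fix at room temperature with 0.5 mM disuccinimidyl glutarate for 30 minutes, then 1% formaldehyde for 10 minutes, to hold bound proteins in place.
4. Sonicate and blot a portion, so that bulk and local readings describe the same cells.
5. Run SIRT1 and H4K16ac chromatin immunoprecipitation (ChIP) beside the cut, normalize to input, and compare with rejoining at each time. This step matters most. In such cells, a knockdown that looks strong by western can leave substantial SIRT1 signal at the break, with recruitment merely reduced or delayed. H4K16ac follows its local substrate.
6. Accept unchanged rejoining, within assay sensitivity, when controls recruit clearly and knockdown cells never do. Otherwise record "requirement unresolved". For persistent recruitment, try a knockout or degron first and repeat both ChIP series.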